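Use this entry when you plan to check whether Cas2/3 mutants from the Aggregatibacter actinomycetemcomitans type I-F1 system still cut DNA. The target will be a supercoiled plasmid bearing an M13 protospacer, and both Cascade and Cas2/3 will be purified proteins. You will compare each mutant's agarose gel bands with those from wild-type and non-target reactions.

Bands change as supercoiled DNA is nicked or degraded. In cells, Cascade alone suppresses M13 plaques and can disguise a dead nuclease. Purified Cascade does not cut, so read this gel normally.

1. Combine 5 nM plasmid, 30 nM Cascade, 1 µM Cas2/3 and 1.5 mM CoCl2, which supports nicking.
2. Prepare a duplicate with 2 mM ATP and a regenerating system, which permits degradation.
3. Incubate for an hour at 37 °C, then deproteinize so binding cannot shift bands.
4. Run the gel, and score target-specific nicking or degradation as cutting.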